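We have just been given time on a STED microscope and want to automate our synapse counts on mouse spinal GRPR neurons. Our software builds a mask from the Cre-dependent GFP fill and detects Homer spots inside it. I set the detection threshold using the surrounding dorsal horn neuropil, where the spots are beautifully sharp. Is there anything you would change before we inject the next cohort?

Change the synaptic label. Homer staining is very weak at many synapses on GRPR neurons, although Homer1 transcripts are not reduced, so a threshold set on bright neighbours will discard real synapses. Finer resolution cannot supply missing signal.

Add Cre-dependent PSD95-tagRFP virus to the GFP injection and wait roughly 18 days. Mask only dendrites expressing both, and run detection on tagRFP, checking by eye that most spines contain a spot. Because added PSD95 can affect synapses, verify that spots face glutamatergic terminals and that spine density matches GFP-only controls.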